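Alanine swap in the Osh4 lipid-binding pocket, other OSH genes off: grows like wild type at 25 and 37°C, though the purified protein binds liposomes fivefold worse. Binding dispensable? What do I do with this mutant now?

No, you've only shown that full-strength liposome binding isn't needed for growth at those two temperatures. Keep the mutant, and consider three explanations, likeliest first.

1. The remaining binding is enough. Osh4 is abundant, so a fivefold loss may be tolerated, especially from a plasmid. Integrate the allele, then compare it with wild type from a weaker promoter, checking levels by western blot.
2. The assay misses the relevant activity. Liposome association depends heavily on surfaces outside the pocket, so measure sterol and PI4P extraction or transfer separately.
3. Another Osh protein is still supplying function. Empty vector must fail to grow under identical shutoff conditions. If it grows, deplete for longer or shuffle out the covering gene.

Start by spotting tenfold dilutions of the mutant, wild type and empty vector at 25 and 37°C. Add 33 and 35°C plates, since a lipid-binding mutant can fail at an intermediate temperature yet grow at 37°C, possibly because heat changes membrane lipids. That is a long shot for Osh4, but cheap to check. Include the PI4P-binding mutant H143A/H144A as a nonfunctional control. For a second readout, use a sec14 ts strain lacking OSH4, where functional Osh4 restores temperature sensitivity.

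Then add a second pocket substitution or try a bulkier residue. A stable, folded protein that loses both binding and complementation supports a requirement, whereas growth without detectable binding argues for dispensability. Your mutant is also a good template for error-prone PCR if you want conditional alleles, since it may take only one more hit.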